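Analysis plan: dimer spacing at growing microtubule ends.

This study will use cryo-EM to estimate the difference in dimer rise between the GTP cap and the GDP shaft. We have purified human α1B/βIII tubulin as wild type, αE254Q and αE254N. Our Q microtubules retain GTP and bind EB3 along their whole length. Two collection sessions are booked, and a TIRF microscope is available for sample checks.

The primary specimen will contain roughly 20% Q and 80% N. GTP retention and EB3 binding do not establish fidelity, since pure Q also elongates and nucleates too quickly, curves, and expands only half as much as the best mimic.

At 10 µM total tubulin, we will sample 5–30% Q plus both pure mutants, fit plus-end speed with a saturating exponential, and select the fraction matching wild type. Acceptance requires wild-type-like nucleation and persistence length, with mostly 13 protofilaments. We will subtract the GDP rise from that of the undecorated mixture and report a mimic-based estimate.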